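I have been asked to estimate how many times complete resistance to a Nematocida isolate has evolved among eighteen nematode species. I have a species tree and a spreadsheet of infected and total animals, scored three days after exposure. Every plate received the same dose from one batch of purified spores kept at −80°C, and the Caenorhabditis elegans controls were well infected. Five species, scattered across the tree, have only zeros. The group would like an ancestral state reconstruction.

Every origin of resistance I infer will rest on those zeros, and they all came from frozen spores. Storage can erase infectivity for a barely susceptible host while leaving enough for C. elegans, so the controls cannot reassure me. One miscoded tip could create an evolutionary event that never happened.

I can keep the thirteen positives. The other five stay coded as unknown until they are retested.

I will ask for larvae of at least two strains per species, including the original, to be ready on purification day. Spores from live cultures must be filtered, counted and plated that day, never frozen. Every strain gets the standard dose and a higher one, alongside permissive and spore-free controls. We will score meronts and spores after 72 hours at 23°C and revisit negatives at 120 hours.

Anything infected only by fresh spores becomes weakly susceptible. The remainder become "no infection detected", and then I can run the reconstruction.

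The evidence for this storage effect is thin, but testing one preparation before and after freezing would check it for our isolate.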